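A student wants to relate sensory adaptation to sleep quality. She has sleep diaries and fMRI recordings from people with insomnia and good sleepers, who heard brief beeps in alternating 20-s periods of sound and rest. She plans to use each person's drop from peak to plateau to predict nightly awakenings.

**Why might that predictor mislead her?**

Undershoots from individual beeps add up, deepening the drop. Equally adapting people can thus receive different scores.

**What should she measure?**

She needs percent change from prestimulus baseline at 4–6 s (peak), 12–20 s (plateau) and, crucially, 26–30 s (post-block undershoot).

**How should she test the link?**

She should compare plateaus in undershoot-matched groups, then fit awakenings ~ plateau + peak + undershoot + group. A surviving plateau effect makes adaptation more plausible. Losing it is inconclusive, because adaptation and undershoot may share a cause.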